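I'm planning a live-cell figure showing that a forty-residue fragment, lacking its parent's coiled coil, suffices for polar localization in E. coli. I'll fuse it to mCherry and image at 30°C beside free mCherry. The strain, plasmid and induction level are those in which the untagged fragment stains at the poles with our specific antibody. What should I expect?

You're letting a fusion represent a much smaller molecule, and an appendage can change what its carrier sticks to or does. Certain light-driven ion pumps, for example, lose their current when a tag is joined directly to one end.

For truncated proteins, the concern is that mCherry seems to pair weakly and can make up for a missing dimerization domain, creating a false appearance of sufficiency. That requires a fragment unable to localize without help. Your antibody staining shows that yours gets there with no fluorescent protein at all, under the same conditions.

Expect polar foci from the fusion and an even glow from free mCherry. Use the construct as designed, and read those foci in the ordinary way, as a live view of a fragment sufficient for localization.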